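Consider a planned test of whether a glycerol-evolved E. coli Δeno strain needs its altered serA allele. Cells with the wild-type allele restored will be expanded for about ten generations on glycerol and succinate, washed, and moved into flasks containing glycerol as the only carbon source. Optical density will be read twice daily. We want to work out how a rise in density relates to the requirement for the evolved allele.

Density counts every growing cell, and after this preculture some revertant cultures grow with new serA mutations.

Let such suppressors start at frequency f₀. Assume that glycerol gives them a growth rate advantage s even with succinate present. This step is likely but unproven. After preculture time T, their frequency f satisfies

f/(1 − f) = [f₀/(1 − f₀)] × exp(sT).

Washing removes medium but leaves f unchanged. An inoculum of N cells therefore contains about Nf suppressors. If at least one is present and only suppressors grow, at rate μ, they reach a detectable number D at

t = ln[D/(Nf)]/μ.

Growth can thus appear although true revertants cannot grow, and chance differences in f₀ make it erratic.

Because s sits in the exponent, the strongest remedy is to remove the advantage by replacing glycerol with another substrate feeding the same side of the block. In this background, xylose plus succinate precultures leave revertants flat on glycerol for at least five days. Use that preculture, and sequence the entire serA gene from any revertant flask that grows, since new substitutions can lie away from the restored site.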